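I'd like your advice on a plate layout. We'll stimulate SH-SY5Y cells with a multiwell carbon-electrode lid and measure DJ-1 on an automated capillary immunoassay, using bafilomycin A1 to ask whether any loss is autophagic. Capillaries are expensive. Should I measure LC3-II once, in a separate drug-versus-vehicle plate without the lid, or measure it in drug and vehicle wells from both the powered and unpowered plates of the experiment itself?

Electrical stimulation can bring LC3-II in bafilomycin-treated SH-SY5Y cells down to about the level in vehicle controls. That change is in the sample, so reading it in a capillary offers no protection. Choose the second layout. The separate plate could look perfect while telling you nothing about inhibition in the powered wells.

The likeliest cause is a weakened block that lets lysosomal degradation restart. How large the drop will be with your lid's settings and continuous drug is something this layout will show you.

1. Seed both plates from one suspension, and assign replicate vehicle and bafilomycin wells on each.

2. Give the unpowered plate the same electrode contact, medium changes and time outside the incubator, so that it is a true sham.

3. Add the treatments six hours before collection, and power the stimulated plate for the last two hours. Do not replace the medium with drug-free medium at any point.

4. Lyse both plates as the current stops, in case markers would otherwise recover.

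5. Measure DJ-1 and LC3-II in the same lysates, with loading normalization. Make sure your capillaries resolve LC3-II from LC3-I, and use a conventional blot if they don't. Staining for p62 or LAMP-1 is a poor economy, because those signals may drop only slightly.

6. For each plate, calculate mean LC3-II in bafilomycin minus mean LC3-II in vehicle. If the unpowered plate shows no clear gain, troubleshoot the drug or assay.

7. If the powered gain is clearly smaller, regard the block as unverified. Check for cell damage, then try changing the dose before moving to another autophagy blocker. These may fail as well, so run each through the same layout.

Should bafilomycin abolish the DJ-1 loss, conclude that lysosomes are involved. Should the loss persist, count it against autophagy only when the powered plate shows a clear LC3-II gain at least equal to that of the unpowered plate.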